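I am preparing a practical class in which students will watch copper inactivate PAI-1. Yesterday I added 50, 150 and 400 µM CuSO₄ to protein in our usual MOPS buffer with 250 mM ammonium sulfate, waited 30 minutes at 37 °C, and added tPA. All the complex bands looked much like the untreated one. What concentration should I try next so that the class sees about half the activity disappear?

Lower the salt before trying more copper. At 250 mM, ammonium sulfate shields PAI-1 so well that halving its activity takes over 1000 µM.

Give the students cold aliquots in the existing buffer. Immediately before incubation, have them mix 40 µL with 60 µL of pH-corrected copper in MOPS alone, bringing ammonium sulfate to 100 mM. Repeat your final copper concentrations and timing, comparing against a copper-free tube treated identically. Expect half the activity to remain near 150 µM. That estimate is provisional, so rehearse once to confirm that the diluted protein responds.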